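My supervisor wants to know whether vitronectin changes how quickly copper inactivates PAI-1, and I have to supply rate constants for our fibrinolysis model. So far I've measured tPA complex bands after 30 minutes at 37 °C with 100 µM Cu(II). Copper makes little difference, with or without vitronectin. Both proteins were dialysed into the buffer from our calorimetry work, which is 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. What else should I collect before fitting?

Collect new time courses at 100 mM ammonium sulfate. High salt suits cold binding measurements because it preserves active PAI-1, but it suppresses the copper response that you want to model. It moves the 30-minute midpoint from roughly 150 µM to beyond 1000 µM. Your present gels cannot show whether vitronectin protects, because the buffer has already removed most of the effect.

1. Continue to store PAI-1 cold in the calorimetry buffer, at 10 µM.
2. Exchange vitronectin into 17 mM MOPS, checking that it stays soluble. Otherwise it will bring ammonium sulfate back into the reaction and could appear protective for that reason alone.
3. Make up additions in 17 mM MOPS containing copper, vitronectin, both or neither. Correct for acidification by copper so that every reaction will be at pH 7.4 when warm.
4. At time zero, combine PAI-1 and the addition in a 2:3 volume ratio, such as 80 µL with 120 µL. The final mixture has 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate.
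5. Begin with a 30-minute pilot at 37 °C without vitronectin, using zero and 5–1000 µM CuSO₄ at both salt levels. The midpoints I gave are rough, and you need to see sensitivity return after dilution. Pick a dose that clearly lowers activity relative to the incubated copper-free sample, and confirm it after your usual cold hold.
6. Sample all four conditions at several times, including zero. Add equimolar tPA to each aliquot and quantify background-subtracted complex on non-reducing gels. Follow slowly decaying samples for longer.
7. Fit each series to A(t) = A(0)exp(−kt), and calculate the half-life as ln 2/k. Call the copper-free rate k₀. Expect PAI-1 alone to lose about a quarter of its activity in 30 minutes.
8. Compare k − k₀ with and without vitronectin, using each condition's own k₀, because vitronectin itself slows latency.

Enter both rates in the model, together with the salt, temperature and total copper at which they apply.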